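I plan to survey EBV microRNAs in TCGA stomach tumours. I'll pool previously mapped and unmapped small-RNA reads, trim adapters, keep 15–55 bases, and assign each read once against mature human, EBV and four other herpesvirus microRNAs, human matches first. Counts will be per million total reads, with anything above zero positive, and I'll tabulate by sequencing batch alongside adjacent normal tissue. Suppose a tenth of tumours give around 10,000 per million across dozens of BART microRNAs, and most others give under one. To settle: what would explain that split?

Let's start with what read counting assumes. It is most straightforward in a uniform cell culture, where sequences have an unambiguous origin and every read belongs to the cells of interest. We have bulk stomach tissue, sequenced alongside other libraries, so we should check both assumptions.

Could human fragments be passing as viral? A 15-base read can match by chance, and screening against mature human microRNAs won't remove fragments of other human RNAs. But 10,000 per million is 1% of the library. We would need abundant human fragments mimicking dozens of different BART sequences, all in the same tenth of tumours and almost absent from the rest. Chance matching could supply a few stray reads, but it can't plausibly produce that pattern.

Do the reads belong to the tumour cells? Most adults carry EBV in rare memory B cells, and stomach tumours contain lymphocytes. Reads can also leak between libraries, and one part in ten thousand from a strong positive would give about one per million. Either source could explain our low group, but both fall orders of magnitude short of the high group. Our batch table will help here, since leakage should track strongly positive batchmates, while traces in adjacent normal tissue from batches without them would favour infected lymphocytes.

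So we are most likely seeing the EBV-associated subtype of gastric carcinoma, which makes up roughly 9% of cases. In these tumours, a clone of latently infected epithelial cells expresses BART microRNAs abundantly. We would expect few BHRF1 microRNAs, much lower counts in adjacent tissue, and agreement with TCGA's EBV subtype labels or EBER staining. The tumours under one per million are EBV-negative cancers with traces from bystander cells or technical background. We should treat anything above zero as detection only, and use the wide gap between the groups to call a tumour EBV-associated.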